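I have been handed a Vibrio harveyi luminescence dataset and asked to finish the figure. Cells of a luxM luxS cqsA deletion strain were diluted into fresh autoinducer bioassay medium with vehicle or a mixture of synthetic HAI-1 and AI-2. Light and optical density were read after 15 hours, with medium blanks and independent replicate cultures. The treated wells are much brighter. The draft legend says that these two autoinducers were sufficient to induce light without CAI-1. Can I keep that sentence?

Light reflects all the signals present at reading, including any the cells have made themselves. That would matter for a 15-hour plate of a luxM luxS double mutant. CAI-1 builds up around stationary phase, and it may explain why HAI-1, nearly ineffective alone in young cultures, can look strong overnight.

This strain also lacks cqsA, however, so it cannot make CAI-1. Fresh medium and synthetic compounds supply none either. The well labels describe the actual blend, and I can analyse the plate in the normal way.

I will subtract the blank from each light reading, divide by optical density, and plot treated and vehicle values for each independent culture. Laboratories report differing response sizes, so I will check that the increase holds across our replicates and quote our own value with its uncertainty.

If it holds, the sentence stays. I will put the genotype, doses and reading time in the legend. I see no reason to request another experiment to exclude native CAI-1.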